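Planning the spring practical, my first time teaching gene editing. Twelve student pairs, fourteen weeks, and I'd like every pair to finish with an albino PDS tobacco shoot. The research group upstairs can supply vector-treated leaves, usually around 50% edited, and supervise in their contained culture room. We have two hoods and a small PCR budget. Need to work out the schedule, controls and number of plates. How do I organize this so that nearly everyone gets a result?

Aim for about 60 shoots per pair, and let pairs share albinos. Leaves that are 50% edited can give far fewer than 50% white shoots. Ask which vector the group uses: with eggplant mottled dwarf virus, expect only about a quarter of shoots from such leaves to carry edits, apparently because uninfected cells regenerate better. Fewer still will be white, since tobacco has four PDS alleles to knock out. If a cautious 5% are albino, 60 shoots gives each pair a 95% chance. Confirm that the guide hits both PDS genes, and pilot a few plates this autumn to check the rate.

Give each pair six plates of five explants, one untreated plate to check regeneration and normal color, and one hormone-free plate. That makes 96, so pour about 120, plus two rounds for transfers. Use MS with 3% sucrose, 1 mg/L BAP, 0.1 mg/L NAA and 0.8% agar, at 25°C with 16 hours of moderate light.

Practice sterile technique in week 1 and plate in week 2, using three 50-minute shifts with two pairs per hood. Keep week 3 for replacing contaminated plates. Subculture in weeks 5 and 8, moving white shoots to hormone-free medium with sucrose, since they can't photosynthesize. Score in week 9, genotype in weeks 10 to 12, and leave two weeks for delays and reports.

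For PCR, one white and one green shoot per pair plus wild-type and water controls takes about 30 reactions. Sequence just a few.

Book the leaves now, and start twenty reserve plates yourself two weeks early. Keep all cultures upstairs and autoclave the waste.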